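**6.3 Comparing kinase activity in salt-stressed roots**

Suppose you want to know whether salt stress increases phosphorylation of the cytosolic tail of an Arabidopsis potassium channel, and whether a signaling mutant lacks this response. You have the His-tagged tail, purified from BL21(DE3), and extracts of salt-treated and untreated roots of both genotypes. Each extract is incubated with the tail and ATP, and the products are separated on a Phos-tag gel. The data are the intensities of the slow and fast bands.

These endpoints cannot establish what the roots contributed. Although the tail has no kinase domain, it may have acquired phosphate inside the bacterium. Any such background inflates the apparent activity, compresses the fold response to salt and may occupy the relevant sites. Evidence on its frequency is slight, so examine every preparation.

Compare phosphatase-treated and untreated substrate on gels with and without Phos-tag. A phosphatase-sensitive slow band confined to the Phos-tag gel reveals prior phosphorylation. If one is present, incubate the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Start from six hours at 37 °C, adjusting dose and time in a pilot. Remove the enzyme by Ni-NTA repurification, dialyze into kinase buffer lacking phosphate and EDTA, and inspect the bands again. Omit this treatment for kinases that require a priming phosphate.

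Assay all four extracts with one batch, alongside time-zero and no-extract controls. With f = slow/(slow + fast), net phosphorylation is f(end) − f(zero). Compare this quantity between salted and untreated roots within each genotype on the same gel.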